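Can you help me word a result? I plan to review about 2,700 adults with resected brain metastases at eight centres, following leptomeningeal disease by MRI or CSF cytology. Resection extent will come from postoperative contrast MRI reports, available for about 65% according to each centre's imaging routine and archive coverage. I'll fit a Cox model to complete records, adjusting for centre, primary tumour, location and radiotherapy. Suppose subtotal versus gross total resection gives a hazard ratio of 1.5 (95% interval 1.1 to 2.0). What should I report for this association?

My first question is whether losing 35% of patients distorts the comparison. A tumour cell left at the cavity wall sits near CSF, survives radiotherapy or dies, and perhaps seeds over months. Whether its scan was archived changes none of that. Availability follows centre routine and archive coverage, and I'm already adjusting for centre. Different baseline risk among excluded patients wouldn't itself bias the ratio. To create 1.5, inclusion would have to depend substantially on outcome, differently by resection group, within centres. That seems unlikely here, so I mainly lose precision.

That cell also needs its host to live long enough for spread to be detected. Death will be common, so censoring at death gives me a cause-specific hazard, which I shouldn't translate into 50% more patients developing disease.

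I'd report the association as estimated, inserting the exact count: "Among approximately 1,750 patients with postoperative MRI grading and complete covariates, subtotal resection was associated with a higher cause-specific hazard of leptomeningeal disease than gross total resection (HR 1.5, 95% CI 1.1 to 2.0), adjusted for centre, primary tumour, location and radiotherapy. Grading was unavailable for about 35%, reflecting centre imaging routines and archive coverage."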